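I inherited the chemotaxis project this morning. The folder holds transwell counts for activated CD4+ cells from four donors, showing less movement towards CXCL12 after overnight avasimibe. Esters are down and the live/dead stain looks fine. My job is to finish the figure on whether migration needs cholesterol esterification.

I can't credit esterification yet, since avasimibe also dampens glucosylceramide synthase. Whether that alters migration is something I must test. I'll quantify plasma membrane hexosylceramide and ceramide and see whether their ratio drops against each donor's vehicle. Above all, I need to rerun the transwells with two extra arms: eliglustat, and pactimibe at comparable ester depletion. D-PDMP hits too much else to settle it. Slowing with eliglustat but not pactimibe would favour the synthase. The opposite, with sphingolipids steady under pactimibe, would favour esterification. For now, my legend says "avasimibe reduces migration".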